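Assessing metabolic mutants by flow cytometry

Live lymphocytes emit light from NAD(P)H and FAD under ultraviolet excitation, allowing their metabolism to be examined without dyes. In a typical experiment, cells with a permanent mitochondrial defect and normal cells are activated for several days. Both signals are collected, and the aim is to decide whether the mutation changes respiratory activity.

The usual summary is the optical redox ratio, FAD/(NAD(P)H+FAD), calculated from median intensities. Because respiratory inhibitors quickly lower it, one might expect mutations to do likewise. However, mouse B cells unable to replicate mitochondrial DNA properly can forgo almost the whole NAD(P)H increase that accompanies activation. Their ratio ends up above normal even though they consume less oxygen.

Three comparisons make the baseline interpretable. First, resting cells of each genotype reveal whether activation raised NAD(P)H at all. Second, aliquots kept for 45–60 minutes in the presence and absence of glucose show how much the difference depends on fuel. Third, and most important, oligomycin at around 10 µM tests whether respiration is operating. Read each sample before addition and repeatedly afterward until the signal settles. NAD(P)H accumulates in respiring cells but changes little in deficient ones, however high their initial ratio.

Support for the reversal is limited and inconsistent between laboratories, and other cells or lesions may shift in either direction. Validate each new system against an oxygen consumption assay.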